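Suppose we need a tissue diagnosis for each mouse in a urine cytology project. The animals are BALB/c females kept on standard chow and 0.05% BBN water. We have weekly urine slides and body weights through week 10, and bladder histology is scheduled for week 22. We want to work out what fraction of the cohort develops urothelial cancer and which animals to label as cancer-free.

Section both renal pelves and both entire ureters along with the bladder, in casualties as well as survivors. The reason follows from how a diagnosis enters the data.

First, a tumor is counted only if its organ is sampled. In these females, roughly 85–90% of evaluable animals can be expected to have upper tract carcinoma by 17–20 weeks, while at most about a fifth have bladder cancer. Subtracting, bladder histology alone would wrongly label around two thirds or more of examined mice cancer-free.

Second, tumors can occupy either side or both. With L mice positive on the left, R on the right, and B on both, the case count is C = L + R − B. Incidence among N examined is C/N.

Third, a mouse must reach examination. Upper tract cancer is the likeliest cause of wasting and early death here, so waiting until week 22 probably removes cases selectively. Finish near week 17. With U unexamined deaths, incidence lies between C/(N + U) and (C + U)/(N + U).

These expectations rest on limited evidence and depend on diet, so hold the chow constant and verify them in a pilot.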